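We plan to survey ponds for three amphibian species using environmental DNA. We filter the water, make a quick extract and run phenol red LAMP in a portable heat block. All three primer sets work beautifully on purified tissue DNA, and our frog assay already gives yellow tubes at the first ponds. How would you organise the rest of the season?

Begin by spiking each species' DNA, in replicate tenfold dilutions, onto filters from ponds lacking that species, and extract as you do in the field. Compare colour with a gel of those tubes and with qPCR on the extracts. You are looking for ladders in tubes that stayed pink, since pond extract can leave one primer set amplifying too weakly to acidify the mix. Clean DNA and your frog successes won't reveal that. Then survey, keeping every extract, and send negatives for qPCR whenever that species' colour assay proved less sensitive or hasn't been checked.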